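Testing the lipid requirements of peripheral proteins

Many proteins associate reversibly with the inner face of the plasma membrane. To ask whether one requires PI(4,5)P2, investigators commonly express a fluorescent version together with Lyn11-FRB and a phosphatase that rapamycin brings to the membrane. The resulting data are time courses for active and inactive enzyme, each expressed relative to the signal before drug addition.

These curves cannot show whether the anchor has already displaced some protein, because both groups contain it and both begin at 100%. Such displacement shrinks the releasable pool and may make a dependent protein appear independent, even when a lipid reporter responds well. Its mechanism and prevalence are unknown.

The essential control is therefore a comparison of unnormalized localization with and without the anchor. Calculate L = 100 × M/(M + C) from mean membrane and cytosolic intensities for the protein alone, with anchor, and with all components. Hold expression, total DNA and timing constant, and keep reporters in other wells. Free EGFP defines the floor, so full release leaves a normalized signal of 100 × L(EGFP)/L(baseline).

Weak or negative responses also require an anchor-free test. Express constitutively active 5-phosphatase IV with the protein for approximately 14 hours, using inactive enzyme and protein alone as references. Confirm displacement of a PI(4,5)P2 reporter and retention of a phosphatidylserine reporter. Activity-specific loss supports dependence, whether through recruitment, assembly or indirect consequences of sustained depletion.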